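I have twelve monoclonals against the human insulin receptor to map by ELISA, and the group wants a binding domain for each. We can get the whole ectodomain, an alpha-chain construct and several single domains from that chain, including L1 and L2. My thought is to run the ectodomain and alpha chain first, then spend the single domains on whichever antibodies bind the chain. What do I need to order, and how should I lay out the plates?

I need enough of each domain for all twelve. My shortcut assumes that missing the chain means missing everything in it, but an antibody can bind the SARS-CoV-2 spike trimer and its N-terminal domain while failing on S1, the subunit that contains that domain. That is established for just one pair of commercial fragments, so I can't say whether this receptor does the same. A few extra wells will let me check.

I'll put every antibody on the ectodomain, chain and domains together, at equal molarity, both directly coated and captured by their tags. I also need a control antibody that binds each domain and the chain. Its signal will tell me the protein is there, though my epitopes could still be unavailable.

Where the chain is positive, I can work downward as planned. Where capture rescues a negative chain, I'll switch formats. If only a domain and the ectodomain bind, I'll keep that domain as a lead, and assign it only when knockout mutations and competition with mapped antibodies agree on the whole ectodomain.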